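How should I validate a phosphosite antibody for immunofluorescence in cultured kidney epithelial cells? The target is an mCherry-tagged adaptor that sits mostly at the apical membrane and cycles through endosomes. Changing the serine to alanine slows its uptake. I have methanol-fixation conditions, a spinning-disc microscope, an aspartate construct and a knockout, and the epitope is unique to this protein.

Best answer: Your protein moves, and the modification seems linked to the move. In such cases the place with the most molecules may hold the fewest modified ones. If you demand apical staining, you could reject a sound antibody.

Wild type can remain dark where it is concentrated, probably because the phosphorylated fraction is transient and elsewhere. That rests on one plant kinase, so test it in your cells.

Find a recycling block that visibly accumulates mCherry internally, since brefeldin A may not. Stain wild type, alanine and knockout with and without it, scoring surface and interior separately. A trapped phosphorylated pool should stain only in wild type.

Also blot all variants beside phosphatase-treated wild type. Many antibodies ignore aspartate, but if yours binds it specifically, try it as a detection control. Phosphatases cannot erase that epitope, so it may stain apically where wild type doesn't.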